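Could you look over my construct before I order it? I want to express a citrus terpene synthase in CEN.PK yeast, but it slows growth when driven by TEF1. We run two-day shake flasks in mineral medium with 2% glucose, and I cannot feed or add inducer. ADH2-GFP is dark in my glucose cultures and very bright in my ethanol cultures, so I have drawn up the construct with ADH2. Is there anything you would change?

I would order SSA1 first, with HXT7 as the alternative. Yeast consuming their own ethanol behave differently from yeast raised on it, and ADH2 could be around thirty times weaker in your flasks than your ethanol cultures suggest. SSA1 climbs through glucose exhaustion and peaks at about two days, whereas HXT7 peaks at about one.

The case for SSA1 rests on limited fluorescence data, so confirm it. Integrate SSA1, HXT7, ADH2 and TEF1 reporters at the same site with the same terminator. Grow them beside a GFP-free strain in your medium, buffered with 100 mM MES. Track glucose and ethanol, sampling early, four-hourly around depletion, and up to harvest.

Run 5,000 to 10,000 fresh cells per sample. From mean fluorescence and scatter, calculate N = FL / sqrt(FSC × SSC), then 100 × (N / Nref − 1), where Nref is the GFP-free value.

Keep the two that best combine a quiet start with a bright finish, and compare growth and terpene titre with the synthase installed. Watch for early SSA1 expression in that strain, since stress activates it.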